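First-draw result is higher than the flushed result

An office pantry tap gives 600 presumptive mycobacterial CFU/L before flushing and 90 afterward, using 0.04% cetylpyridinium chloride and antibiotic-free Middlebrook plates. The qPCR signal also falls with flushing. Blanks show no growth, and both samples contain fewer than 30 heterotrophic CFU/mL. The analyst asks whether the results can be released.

**Check:** Look at the heterotrophic counts. First draws become misleading when background flora reach thousands of CFU/mL and enough outlast decontamination to fill the plates. A matching qPCR trend would not exclude that. Here both samples are below 30 CFU/mL, so that source of inflation is absent.

**Likely cause:** Mycobacteria accumulated in water standing near the outlet, and flushing replaced it with fresher water.

**Action:** Release both presumptive results through the normal procedure. Nothing here calls for resampling or a change of medium.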